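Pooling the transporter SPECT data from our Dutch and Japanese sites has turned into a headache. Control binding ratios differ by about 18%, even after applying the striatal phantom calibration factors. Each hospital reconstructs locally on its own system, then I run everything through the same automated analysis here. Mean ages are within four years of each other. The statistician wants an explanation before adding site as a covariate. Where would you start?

I'd start with the local reconstructions. Differences in scatter correction, attenuation correction, resolution recovery and filtering can easily produce an 18% gap, and a shared analysis won't remove them. Get the actual settings from each hospital, and check that the phantom was reconstructed and quantified exactly as the volunteers were. If it wasn't, the calibration factors don't apply and need recalculating.

The most decisive test is to obtain raw projections for the phantom and 10 to 15 controls per site and reconstruct them centrally. Use OSEM with about 100 updates, the same filter and attenuation method, and no resolution recovery. Apply scatter correction only if both sites recorded the necessary windows. Then derive new factors. If the gap largely closes, you have your explanation and can reprocess everyone. If projections can't be shared, have both sites run a matched protocol locally.

Next I'd suspect differences the phantom doesn't capture. Collimators vary in how many high-energy iodine-123 photons they let through, including those from the body, which a head phantom lacks. Head size and shape also affect attenuation outlines and template fit. Compare collimators and orbit radii, inspect the overlays, and recalculate with a second reference region. A gap that changes substantially points to the reference measurement. Check the phantom filling records too, since an error in the assayed ratio passes straight into the calibration.

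If your analysis uses affine normalization and a fixed number of hottest voxels in generous masks, head size could explain part of the gap. Small heads end up with oversized striata, so only the hottest core is sampled and ratios read high. Compare the native-to-template determinants (DET, in millimeters, larger for smaller heads). If the site with higher ratios has higher DET, and control ratios rise with DET within each site, multiply the voxel count by DET^0.6 and recheck the gap.

After that, compare the controls themselves for sex balance, medication, screening and time from injection to scan. Women tend to have somewhat higher ratios, while four years of age explains only about 2 to 3%. I wouldn't attribute the remainder to ancestry, because it is confounded with the equipment.

If a gap persists, adjusting for site is reasonable, provided both sites contribute patients and controls. The difference is probably proportional, so use log-transformed ratios or z scores from each site's controls, adjusted for age and sex, and confirm that your main result holds within each site.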